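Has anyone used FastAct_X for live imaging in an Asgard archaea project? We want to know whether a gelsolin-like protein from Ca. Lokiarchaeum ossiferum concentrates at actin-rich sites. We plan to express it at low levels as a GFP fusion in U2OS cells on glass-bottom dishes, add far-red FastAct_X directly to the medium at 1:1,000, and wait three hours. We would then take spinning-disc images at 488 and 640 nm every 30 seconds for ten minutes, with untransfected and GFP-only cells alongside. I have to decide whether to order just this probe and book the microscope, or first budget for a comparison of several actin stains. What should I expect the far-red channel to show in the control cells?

Although the protein comes from an Asgard archaeon, the actin being stained belongs to human U2OS cells. Whether FastAct_X recognises Lokiarchaeum actin therefore has no bearing on this experiment. I cannot say whether anyone has used it in an Asgard project, but the job here is ordinary live labelling of mammalian filamentous actin.

Weak labelling is possible if cells pump the probe out. However, U2OS cells are flat, rich in actin bundles and generally easy to stain, and three hours at 1:1,000 is a reasonable loading condition. I see no reason to add an efflux inhibitor in advance. Because the probe is fluorogenic, leaving it in the medium should contribute little background on a spinning disc.

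An actin ligand could stabilise filaments or underrepresent those that turn over quickly. This probe is designed for dynamic actin, though, and the question concerns where a protein concentrates, which does not require equal labelling of every network. Competition with the fusion is conceivable, but nothing given points to it, and low occupancy should leave plenty of binding sites.

The movie contains only 21 time points, so modest illumination should cause little bleaching or damage. GFP and the far-red dye are well separated spectrally. Thick regions and ruffles can make any soluble protein appear enriched, which the GFP-only cells already address. A gelsolin-like protein might itself remodel actin, but that would appear as a difference from the controls.

In both untransfected and GFP-only cells, I expect clear far-red stress fibres, transverse arcs and a cortical outline, with finer, more variable signal at ruffles and protruding edges. Nuclei should be comparatively dark, and brightness will vary between cells. Over ten minutes, the large bundles should mostly persist while the edges move.

I would order this probe alone and book the microscope, without budgeting for a stain comparison. At the start of the session, use the control cells to set the lowest 640 nm exposure that resolves fibres and edges, then keep it fixed. I am quite confident that the controls will show a usable, conventional actin pattern.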